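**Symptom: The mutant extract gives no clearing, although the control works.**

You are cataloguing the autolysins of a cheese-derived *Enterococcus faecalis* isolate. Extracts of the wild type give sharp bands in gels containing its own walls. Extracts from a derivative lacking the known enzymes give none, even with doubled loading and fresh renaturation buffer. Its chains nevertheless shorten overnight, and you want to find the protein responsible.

Recast the gel with autoclaved, exponential-phase cells of a poorly cross-linked mutant of your isolate, such as Δ*ponA* Δ*pbpF* Δ*pbpZ*. Normal walls probably stay intact after sparse cutting, hiding weak enzymes. Avoid substituting an unrelated strain, whose walls may be less digestible. Make one gel with acid-stripped cells and another with unstripped cells, since losing wall polymers can either eliminate or increase activity. This remedy has narrow support, so include wild-type cells treated identically to see whether it helps. Persistent blanks do not exclude an enzyme.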